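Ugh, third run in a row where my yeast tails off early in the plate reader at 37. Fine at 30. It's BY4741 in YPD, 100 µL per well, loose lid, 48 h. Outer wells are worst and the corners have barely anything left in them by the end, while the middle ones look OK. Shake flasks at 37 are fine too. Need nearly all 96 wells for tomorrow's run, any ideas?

That's evaporation. With only 100 µL under a loose lid for 48 h at 37 °C, the outer wells concentrate and dry out, while your middle wells and flasks show that the strain is fine.

For tomorrow, go up to 150 to 200 µL per well and use an optically clear, gas-permeable seal such as Breathe-Easy, pressed down firmly around the edges. If your plate has a moat or spaces between the wells, add sterile water there, which costs you no wells. These films still lose some water, but much more evenly. Take blanks through the film, and check that shaking doesn't splash it.

If you have no film, keep the lid and tape around its edge, leaving a couple of small gaps for air, and make sure it still clears the reader. Prewarm the plate and lid, and set the top heater 1 to 2 °C warmer if you can, to prevent fogging. Avoid a fully airtight seal, since CO2 from fermentation can lift it. Also consider stopping at 24 to 30 h, which usually covers BY4741 in YPD through the main growth phase from a starting OD of 0.05 to 0.1.

Put your few spare wells at the corners, filled with medium, and scatter replicates so that no condition sits only on the edge. If the reader is free tonight, run the new setup with water or YPD and weigh the plate before and after. Aim for under about 10% loss when scaled to your full run, and look at the corners too, because the total hides edge losses.

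If they still drop noticeably, split the experiment over two runs using the inner 60 wells, with water around the outside and shared controls on both.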